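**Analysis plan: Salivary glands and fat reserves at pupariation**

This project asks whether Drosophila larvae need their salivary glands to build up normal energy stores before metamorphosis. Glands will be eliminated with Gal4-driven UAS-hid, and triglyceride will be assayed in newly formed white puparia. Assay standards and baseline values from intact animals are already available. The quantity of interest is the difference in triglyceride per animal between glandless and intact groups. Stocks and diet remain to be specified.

Generate the glandless group with GawB-derived hsp70-Gal4, without heat shock. Its constitutive activity removes the glands while letting larvae pupariate. The nominally gland-specific AB1, C147, T155 and 34B drivers would leave nothing to assay, since no larvae survive with hid, presumably owing to expression in essential organs.

All groups will remain at 25°C, and below 30°C during handling, to prevent widespread induction. All will receive fresh, continually moist paste of approximately equal parts dry yeast and water, so that diet does not confound the comparison.

Nuclear GFP will be used to verify gland-restricted expression in each instar and gland loss in hid animals. Cultures with green nuclei elsewhere will be excluded. A pilot will estimate the pupariating fraction, and the required puparium count will be divided by its lower confidence limit to set hatchling numbers.

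We will report the mean triglyceride difference from reporter-only controls with a confidence interval, treating vials as replicates. Developmental delay is uncharacterized, so sampling will follow stage. Interpretation will acknowledge uncertain ablation timing and possible expression in dispensable tissues.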